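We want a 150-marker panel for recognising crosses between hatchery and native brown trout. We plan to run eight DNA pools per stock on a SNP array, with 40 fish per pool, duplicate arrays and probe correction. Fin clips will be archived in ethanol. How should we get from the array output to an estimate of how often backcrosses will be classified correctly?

All your information will pass through one measuring step. However you divide such data into training and test sets, a fault in that step enters both, and they confirm each other. Gene regulation researchers meet this when antibody capture misses places where a protein sits on DNA: a second map made on that principle tends to omit the same places.

Held-out pools would be your second map. In salmon, array-typed pools can overstate Fst despite correction, probably partly because rare alleles read as absent. For trout that is only a suspicion, but it would make backcrosses seem easier to recognise than they are.

To find out, individually type the members of some pools, preferably fish not used for probe calibration, and compare panel Fst both ways against the same comparison stock. If it is inflated, move frequencies of 0 and 1 to 0.025 and 0.975. For each pooled frequency f, draw from Beta(kf, k(1 − f)) with k = 200, keeping the first draw closer to the other stock. Lower k until Fst drops by at least the measured inflation, and simulate your backcrosses from those frequencies.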